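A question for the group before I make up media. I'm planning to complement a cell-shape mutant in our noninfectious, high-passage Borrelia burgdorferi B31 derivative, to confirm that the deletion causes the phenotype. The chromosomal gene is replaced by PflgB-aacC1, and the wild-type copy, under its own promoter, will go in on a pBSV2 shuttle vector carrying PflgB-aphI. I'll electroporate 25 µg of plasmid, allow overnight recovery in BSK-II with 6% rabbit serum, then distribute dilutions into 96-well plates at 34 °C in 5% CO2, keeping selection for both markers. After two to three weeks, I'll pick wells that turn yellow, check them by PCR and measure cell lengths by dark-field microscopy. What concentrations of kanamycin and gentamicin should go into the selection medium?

The usual concentrations for these cassettes in B. burgdorferi are 200 µg/mL kanamycin and 40 µg/mL gentamicin, so let's see whether anything here should move us away from them.

If we go much lower with kanamycin, we risk letting untransformed cells or spontaneous resistant mutants grow during the two to three weeks of incubation. If we go much higher, we may slow real transformants while they establish the plasmid. Borrelia is relatively tolerant of kanamycin, so a typical E. coli dose of 50 µg/mL leaves too little margin. PflgB-aphI normally protects well beyond 200 µg/mL, and our overnight recovery allows time for expression, so the usual dose sits comfortably between those limits.

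Could the resident marker undermine that selection? Some aminoglycoside resistance enzymes act on both drugs, but the acetyltransferase encoded by aacC1 gives no useful kanamycin resistance at this dose. Our untransformed mutant should therefore still be inhibited, and the two markers are routinely used together.

Gentamicin has an easier job, because every recipient already carries its resistance gene on the chromosome. Raising it won't enrich for transformants and could slow them, while lowering it gains us little when the cassette already protects them. A shape mutant might have a more permeable envelope, but we have no evidence of unusual drug sensitivity, and the cells we want will also carry the restored gene.

Finally, the serum and CO2 are normal culture conditions in which these doses work, and the high-passage background gives us no reason to adjust them. A yellow well only tells us that something grew, but we're already following that with PCR and microscopy.

Let's make up the medium with final concentrations of 200 µg/mL kanamycin and 40 µg/mL gentamicin. I'm very confident in those for this experiment.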